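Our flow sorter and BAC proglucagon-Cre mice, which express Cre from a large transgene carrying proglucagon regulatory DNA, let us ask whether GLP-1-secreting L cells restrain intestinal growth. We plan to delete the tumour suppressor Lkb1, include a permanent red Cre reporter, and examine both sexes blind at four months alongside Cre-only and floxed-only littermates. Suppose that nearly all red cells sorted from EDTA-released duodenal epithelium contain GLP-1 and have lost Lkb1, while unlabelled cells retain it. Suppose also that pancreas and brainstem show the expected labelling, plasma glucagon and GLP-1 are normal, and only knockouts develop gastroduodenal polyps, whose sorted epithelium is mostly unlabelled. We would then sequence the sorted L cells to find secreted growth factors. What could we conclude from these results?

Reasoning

The tempting reading is that mutant L cells make their normal neighbours overgrow, since the polyp epithelium is mostly unlabelled. That depends on L cells being the only relevant place where Cre has acted.

Proglucagon regulatory DNA also drives Cre in pancreatic alpha cells and brainstem neurons, but normal glucagon and GLP-1 argue against the obvious hormonal route, and a systemic signal fits focal polyps poorly. The BAC insertion or Cre itself could disturb growth, but Cre-only littermates have no polyps. Likewise, the floxed allele could be weakened before recombination, but the floxed-only animals show that this is not enough.

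Cre also makes a permanent deletion after even brief expression. If the transgene fires in a few mesenchymal precursors during development, their fibroblast and smooth muscle descendants will lack Lkb1 for life without making GLP-1. Would we have seen them? EDTA releases epithelium and leaves the stroma and muscle behind, so our sort discards exactly those cells. Its purity says nothing about them, and neither does labelling in pancreas or brainstem.

This matters because Lkb1 loss in gut mesenchyme is sufficient to produce Peutz-Jeghers-type polyps, typically around the stomach and pylorus, with genetically normal epithelium growing over mutant stroma. That would give every result described. It also fits the location better, because L cells are most abundant in the ileum and colon, where we would expect their effects to be strongest. Sequencing them would almost certainly yield some altered secreted factors either way.

We could therefore conclude that losing Lkb1 somewhere in the Cre lineage causes polyps, probably by acting on unrecombined epithelium, but not that L cells restrain growth. A stromal origin is a serious risk, and seems the likelier explanation. Before sequencing, we should section intact polyps and younger gut wall, looking for red cells alongside smooth muscle and fibroblast markers. If the stroma is red, we should confirm its Lkb1 loss after enzymatic digestion and turn our attention there.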